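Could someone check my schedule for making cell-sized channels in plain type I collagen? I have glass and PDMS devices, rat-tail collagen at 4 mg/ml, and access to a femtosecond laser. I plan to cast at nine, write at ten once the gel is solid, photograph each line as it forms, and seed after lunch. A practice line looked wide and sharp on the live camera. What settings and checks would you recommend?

Casting and writing in a single session is the natural plan, but it is likely to leave you with closed channels. The laser makes a bubble that pushes the collagen aside, and freshly set gel closes in again when that bubble collapses. Your camera probably showed gas, which can stay for anything from tens of seconds to two hours. The change that matters most is to cast the day before.

1. Coat the glass and PDMS with aminosilane, followed by glutaraldehyde, to stop the gel from peeling away.

2. Cast the collagen, warm it until it sets, and **store it hydrated for about 24 hours before writing**. Prepare a spare device at the same time.

3. Use the spare to calibrate the next day. Try 800 nm at 1.2–1.4 W through a 40×, 0.8 NA water objective. Dose goes as power divided by scan speed, so slow the scan until thin tracks give way to cavitated lumens of roughly 8–10 µm. The threshold may lie near 2 × 10⁵ J/cm², but find your own at each depth, because deeper channels come out narrower.

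4. Write your pattern, aiming initially for 8 µm if you want cells in single file. Tighter channels discourage entry, and 12 µm lets several cells in at once.

5. Let all the bubbles disappear, then measure cross-sections with confocal reflectance.

6. Flow fluorescent beads of about 0.5 µm through the channels, and only then add cells, which would block them. If nothing flows, look at the age of the gel at writing before you suspect clogs or increase the pressure.

The support for the 24-hour figure is qualitative and limited to your type of collagen. If you need a faster turnaround, write one pattern in gels of different ages and adopt the youngest that consistently remains open and passes beads after the gas clears.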